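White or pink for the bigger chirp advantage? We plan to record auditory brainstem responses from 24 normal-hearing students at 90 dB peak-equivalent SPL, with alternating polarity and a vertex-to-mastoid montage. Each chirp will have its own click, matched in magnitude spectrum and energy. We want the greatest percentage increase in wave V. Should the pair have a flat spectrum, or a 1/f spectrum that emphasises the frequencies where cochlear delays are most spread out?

Best answer: People will ask whether the chirp simply carries more energy, but your matching rules that out.

Look instead at the assumption that each input has a receiver to itself. When a strong input spills into another's receiver, sending the two at different times can break up a response they once produced jointly. The stronger the spill, the more there probably is to lose.

Here, intense low frequencies also excite the cochlear base. A click delivers that drive together with the base's own frequencies, while a chirp sends it ahead. Choosing pink would strengthen the spill, and you would probably sacrifice some of the advantage you hoped to enlarge.

At this level a chirp shrinks basal contributions as well as realigning them. The provisional sizes are about 5% lost in the higher bands with white, against up to a third in the highest band with pink. Below 0.5 kHz, both gain roughly 40%, so pink earns nothing extra there and gives less benefit overall, even for wave V. Use the white pair, compensating a delay of 4.54 × f^(−0.436) ms, with f in kHz.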